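A marmoset breeder would naturally assume that fluorescent sperm carry the fluorescent transgene. Yet a male with a transgenic littermate can have such sperm without the gene being detectable in them. Littermates swap blood stem cells before birth, and the sibling's immune cells possibly leave protein on his sperm.

Immunologists meet something similar when they house single cells in tiny open particles to catch secreted antibody. During loading, antibody drifts between particles and stays bound, crediting cells that made none. Both readouts detect a product that can persist away from its point of origin.

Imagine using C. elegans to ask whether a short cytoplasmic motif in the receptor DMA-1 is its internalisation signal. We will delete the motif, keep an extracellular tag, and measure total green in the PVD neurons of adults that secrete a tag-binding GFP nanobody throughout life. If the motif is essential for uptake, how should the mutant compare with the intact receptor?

This fluorescence, too, can be acquired in one place and counted in another. Endosomes, like the sperm and the neighbouring particles, hold signal that came from elsewhere. Here it arrives still attached to its receptor, so there is no stray material to intercept. Disabling uptake by removing the adaptor AP-2 dims these neurons, and the deletion may well do likewise. Anyone demanding a brighter cell would dismiss a real motif.

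The nanobody marks receptor that has ever surfaced, and much of its light probably comes from inside. Check this with the intact receptor by comparing summed punctate and diffuse green, identifying late endosomes with RAB-7. Then look for lower total intensity together with fewer puncta per micron in the mutant. Give both versions a red cytoplasmic tag, to check that dimming does not reflect poor expression or retention in the cell body.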